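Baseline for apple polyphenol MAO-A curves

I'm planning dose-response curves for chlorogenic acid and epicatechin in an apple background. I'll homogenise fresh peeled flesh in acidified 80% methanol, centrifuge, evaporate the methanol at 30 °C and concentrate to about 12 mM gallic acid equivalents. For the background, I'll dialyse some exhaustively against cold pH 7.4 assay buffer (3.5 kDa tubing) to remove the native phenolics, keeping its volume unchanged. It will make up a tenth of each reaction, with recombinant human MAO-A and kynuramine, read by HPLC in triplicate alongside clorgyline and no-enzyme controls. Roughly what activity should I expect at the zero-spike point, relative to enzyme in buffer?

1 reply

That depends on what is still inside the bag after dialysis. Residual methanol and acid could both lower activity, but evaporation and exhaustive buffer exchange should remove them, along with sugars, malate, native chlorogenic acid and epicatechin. Large molecules will stay, including some long procyanidins and any protein that escaped the pellet. Would the methanol have precipitated all of it? Water from fresh flesh weakens the solvent, so that isn't safe to assume.

What survives and what it does couldn't be predicted from your protocol, and the answers rest on limited experimental evidence from apple extracts. They tend to carry substantial thaumatin-like protein, and that fraction inhibits MAO-A at about the level your reactions would receive, although bound phenolics may contribute.

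You therefore risk starting at roughly half the buffer activity, however thoroughly you dialyse. Test the unspiked background against buffer, and check a reducing Coomassie gel for a band near 33 kDa. If it is present, remove the protein and remeasure before attributing inhibition to polyphenols.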